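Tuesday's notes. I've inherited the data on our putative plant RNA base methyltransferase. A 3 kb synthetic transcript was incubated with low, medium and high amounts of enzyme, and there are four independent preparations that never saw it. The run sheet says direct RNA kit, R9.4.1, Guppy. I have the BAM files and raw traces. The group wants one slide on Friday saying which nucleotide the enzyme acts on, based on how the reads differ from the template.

R9.4.1 with Guppy is the part that catches my eye. That combination miscalls about a tenth of bases in ordinary RNA, and U fares worst. If I draw four bars of summed mismatches, U could grow most even with the modification on C. Perhaps shaky U calls suffer from sharing the pore with a modified neighbor, though that's unproven. Taking away the no-enzyme bars wouldn't rescue me, since the growth itself is at U. Methylated A might hardly move any bar.

So each position needs its own baseline. I'll get mismatches / (matches + mismatches) everywhere, average the four controls at each position, and subtract that from each enzyme sample. How much the controls disagree will tell me how many reads I need and how small a change to disregard.

Then comes the step that answers the question. I'll order the positions by change and count A, C, G and U in the upper and lower 5%, about 150 each if coverage holds. I want a base that crowds the upper group compared with both the lower group and the template overall. I'll retry at 2% and 10%, then rank controls against controls. If the same enrichment appears without enzyme, I can't trust it.

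Next I'll look at indels and at dwell in five-base windows centered on my candidate. With so many events, trivial shifts get tiny P-values, so I'll go by magnitude. An unchanged current trace wouldn't rule out methylation.

The slide should say "likely parent base," with no claim about exact chemistry or individual molecules. If the enzyme actually methylates ribose, the ranking could name the wrong base, and sparse methylation might show nothing. Support for this procedure is thin, so I'll ask for the same transcript made with known methylated bases as a check.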